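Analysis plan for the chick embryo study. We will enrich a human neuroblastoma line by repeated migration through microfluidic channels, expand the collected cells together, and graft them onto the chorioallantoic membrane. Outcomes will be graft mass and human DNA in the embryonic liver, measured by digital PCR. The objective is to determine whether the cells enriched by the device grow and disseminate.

Total human DNA cannot identify which cells grew. Selected pools can keep their trait while retaining many genetically parental-like cells. In mice these can produce nearly all the tumors, and the same might occur in eggs.

Before grafting, we will therefore identify a genetic marker distinguishing enriched from parental-like cells. We will quantify each population's share of human cells in the inoculum and compare it with its share in each graft and liver sample. Growth and dissemination will be attributed only to populations recovered at that site.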